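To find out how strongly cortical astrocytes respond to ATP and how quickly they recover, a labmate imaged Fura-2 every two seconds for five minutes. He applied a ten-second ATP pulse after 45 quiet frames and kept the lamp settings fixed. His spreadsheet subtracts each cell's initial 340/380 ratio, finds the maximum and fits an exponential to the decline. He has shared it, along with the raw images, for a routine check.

Estimate the drift from the 45 frames before ATP, and remove it before measuring any response. The spreadsheet assumes that taking a ratio cancels dye fading, but the two channels can lose intensity at different speeds. Even within five minutes, the resulting slope can make recovery look too fast if it runs downward, or too slow if it runs upward. Peaks are also affected, though usually less.

Start by aligning the images, subtracting background from both channels and recomputing the ratios. Average over the astrocyte-covered area to get a smooth trace. Fit D(t) = a·exp(−bt) to its first 90 seconds, without restricting the sign of b.

Resist adding the last frames to steady the fit. Astrocyte calcium may remain raised well after ATP is gone, and a curve forced through that tail would erase part of the recovery being measured.

Project D to 300 seconds. If its total change is trivial next to the weakest response, correction can be skipped. Otherwise, calculate Rc(t) = R(t)·D(0)/D(t) from each cell's ratio R. Division is appropriate because fading scales the ratio. Next, average each cell's corrected pre-ATP values, discarding any more than two standard deviations from the mean, and subtract that baseline.

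Read off the peak A and its time tp, then fit A·exp[−(t − tp)/τ] to the decline. Report 1/τ as the rate constant and A/τ as the initial recovery rate in ratio units per second. Look for patterns in the residuals. A plateau may justify an added constant, but that term will not remove drift.

Finally, verify that the corrected baselines are horizontal and that astrocytes without a response remain so until the end. Repeat the calculation at the upper and lower uncertainty limits of b to see how far A and τ shift. Be wary of slow decays in faint or barely responding cells, and do not rely on this correction for any coverslip with spontaneous waves before the pulse.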